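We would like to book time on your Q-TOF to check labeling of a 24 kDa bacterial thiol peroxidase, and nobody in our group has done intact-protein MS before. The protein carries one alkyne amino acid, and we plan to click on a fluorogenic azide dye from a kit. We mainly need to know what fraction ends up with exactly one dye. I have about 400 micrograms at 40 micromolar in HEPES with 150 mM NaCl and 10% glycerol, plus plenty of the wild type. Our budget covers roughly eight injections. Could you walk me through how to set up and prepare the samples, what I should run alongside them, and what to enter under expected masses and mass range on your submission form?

You have plenty, at about 1 mg/mL. The key control is wild type put through the same reaction, because the peroxidase's reactive cysteine can pick up dye and mimic correct labeling.

Use 25 µg per sample. Reduce with 2 mM DTT, cap with 10 mM iodoacetamide (30 minutes each, dark), and desalt into HEPES. Click about 20 µM protein with 100 µM dye for an hour, using the kit's copper, ligand and reductant. Add 5 mM EDTA, then exchange into 100 mM ammonium acetate to remove salt and glycerol. Submit 20 µL at 5 to 10 µM.

I'd allocate the injections this way:

1. Run untreated alkyne protein to confirm incorporation.
2. Run capped alkyne protein.
3. Run its complete click reaction.
4. Run its reaction without copper.
5. Run capped wild type.
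6. Run its complete click reaction.

Save two for repeats.

For expected masses, enter each protein's average mass, including tags and the alkyne substitution, with and without the initial methionine (131.2 Da). Add 57.05 per capped cysteine, then zero, one or two full dye masses, excluding counterions. Request m/z 600 to 2,500, deconvoluted over 20 to 30 kDa.

Estimate your fraction as the single-dye intensity divided by all forms combined, counting oxidized (+16, +32) peaks with their parents. Many fluorogenic dyes are aryl azides, which a reactive cysteine can attack without copper, releasing N2. This may be negligible at 100 µM, but if capping is incomplete, look for dye minus 28.01 Da and sulfur loss (-32.06 Da), each replacing one cap. Neither is click product.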